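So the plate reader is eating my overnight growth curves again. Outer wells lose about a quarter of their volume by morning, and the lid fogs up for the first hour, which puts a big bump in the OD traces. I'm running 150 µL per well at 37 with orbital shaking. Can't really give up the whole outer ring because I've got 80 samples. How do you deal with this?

The fog comes from a lid that is cooler than the liquid, so prewarm the plate and lid, and set the top heater 1 to 2 °C warmer if your reader allows. Otherwise, coat the lid with 0.05% Triton X-100 in 20% ethanol, drain it and let it dry in the hood.

For evaporation, tape around the lid edge, leaving a small gap or two for air, and go up to 200 µL if it doesn't splash. Put your samples in columns 2 to 11, with medium in the 16 spare wells, and shuffle positions between runs.

If losses stay above about 10%, try a moated plate or a clear gas-permeable seal such as Breathe-Easy. Either change in covering can affect aeration, so check one familiar strain first.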